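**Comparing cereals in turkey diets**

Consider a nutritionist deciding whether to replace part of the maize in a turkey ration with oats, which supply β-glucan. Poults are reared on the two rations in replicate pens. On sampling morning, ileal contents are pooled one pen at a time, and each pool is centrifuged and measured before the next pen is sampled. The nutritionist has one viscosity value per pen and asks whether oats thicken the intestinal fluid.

Sample history determines how such values should be read. When digesta have been frozen, β-glucan may show almost none of its thickening, and both treatment and control supernatants should be measured before and after a 10-minute incubation at 80°C. Here, each pool passes directly from the birds to the instrument. No freezing loss can have occurred, so the conventional unheated measurement is appropriate.

Each pool is mixed and centrifuged at 12,000 × g for 10 minutes. Its supernatant is read at a fixed shear rate and a temperature near that of the bird, about 41°C. Alternating pens between rations prevents time of day from biasing the comparison.

The effect of oats is the mean viscosity of the oat pens minus that of the maize pens, with the pen as the experimental unit. Where higher values are more variable, the analysis uses logarithms and reports a ratio with its confidence interval. A small difference with a narrow interval is sound evidence that this level of oats adds little viscosity to the fluid, although it says nothing about thickening by insoluble hulls.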